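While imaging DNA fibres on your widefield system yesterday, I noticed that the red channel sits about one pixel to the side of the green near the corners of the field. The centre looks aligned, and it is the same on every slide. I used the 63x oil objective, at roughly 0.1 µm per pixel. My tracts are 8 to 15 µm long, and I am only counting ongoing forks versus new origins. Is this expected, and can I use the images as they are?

Yes, that's expected, and you can use the images as they are. A small, reproducible offset that appears towards the corners while the centre stays aligned is typical of lateral chromatic aberration. The optics magnify red and green very slightly differently, so the channels separate with distance from the centre.

Your shift is about 0.1 µm, which is below the objective's resolution of roughly 0.25 µm and only about 1% of a tract's length. Telling ongoing forks from new origins depends on which colours are present over several microns, so one pixel won't move a fibre between categories. Fibres in the corners are fine to include.

Just apply your usual scoring rules across all conditions:

- Count a first-label tract running directly into a second-label tract as an ongoing fork.
- Count a tract with only the second label as a new origin. A first-label tract flanked on both sides by the second is an origin that fired during the first pulse.
- Leave out tangled fibres and those running off the image, since you can't see their whole pattern.

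If the fringe shows in an enlarged figure panel, choose a representative fibre near the centre. For the counting, there's no need to correct or retake anything.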